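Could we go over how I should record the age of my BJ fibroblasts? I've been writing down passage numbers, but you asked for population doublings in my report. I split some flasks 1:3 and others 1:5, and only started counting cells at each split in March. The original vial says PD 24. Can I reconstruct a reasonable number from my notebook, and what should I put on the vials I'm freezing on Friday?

You can reconstruct a reasonable figure, provided you mark it as an estimate.

1. For the splits before March, add log2 of each split ratio, which is 1.58 doublings for 1:3 and 2.32 for 1:5. This assumes you split at similar confluence each time.
2. From March onwards, add 3.32 × log10(cells harvested ÷ cells seeded) per passage. If you only recorded harvests, calculate the number seeded from the previous harvest and split ratio.
3. Add both totals to 24, following each flask's own lineage. For example, four 1:3 splits, three 1:5 splits and eight counted doublings give 24 + 6.3 + 7.0 + 8, or about PD 45.

Where a ratio is missing, use two doublings, which is within about 0.4 either way. Losses at thawing and plating mean the true figure is probably a little higher.

On Friday, count at harvest and include that last passage. Label the vials with BJ, the estimated PD (such as "PD ~45"), passage number, cells per vial, date and your initials, and resume from that PD when you thaw.

In the report, write: "Population doublings were estimated from split ratios before March and calculated from cell counts thereafter, starting at PD 24."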